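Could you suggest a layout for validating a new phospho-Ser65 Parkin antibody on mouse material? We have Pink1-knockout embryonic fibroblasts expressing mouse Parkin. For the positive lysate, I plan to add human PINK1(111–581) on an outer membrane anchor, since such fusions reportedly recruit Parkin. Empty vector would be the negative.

Make your positive lysate from depolarized cells expressing wild-type PINK1. An anchored fusion can be plentiful yet give no detectable phospho-Parkin, even with CCCP, so you could reject a good antibody. Activation seems to need arrival through the TOM import complex, plus the helix starting at Ile111 that packs against the C-terminal extension. Your design keeps the helix but skips TOM, and recruitment may reflect amplification of very little activity.

1. Express wild type, kinase-inactive D384A, your fusion and HSP60 presequence–PINK1(111–581) at controlled levels. The last separates targeting from truncation.
2. Give each vehicle or 10 µM CCCP for three hours, and confirm depolarization by OPA1 cleavage.
3. Blot for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin with established antibodies. Normalize to a mitochondrial loading control, then to treated wild type.
4. Test your antibody on lysates with confirmed activity, using D384A as the negative.

Findings on anchors vary among laboratories and may not transfer to your fibroblasts, so keep the fusion lanes as your own check.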